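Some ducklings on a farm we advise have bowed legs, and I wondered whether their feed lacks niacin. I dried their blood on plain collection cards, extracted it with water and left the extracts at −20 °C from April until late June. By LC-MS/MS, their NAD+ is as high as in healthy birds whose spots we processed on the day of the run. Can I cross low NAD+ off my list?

No, these birds could still be deficient. Storage lowers NAD+ on paper, yet water extracts can gain it while frozen, sometimes more than doubling, which could lift low samples level with your fresh controls. No fixed divisor will recover the original values. Bleed both groups again, preferably onto guanidinium-coated cards, and process them promptly and identically. If extracts must wait, mix each 50 µL with 100 µL of acetonitrile before it enters the freezer. This behaviour is not established for duck blood, so confirm stability by comparing fresh and stored portions.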